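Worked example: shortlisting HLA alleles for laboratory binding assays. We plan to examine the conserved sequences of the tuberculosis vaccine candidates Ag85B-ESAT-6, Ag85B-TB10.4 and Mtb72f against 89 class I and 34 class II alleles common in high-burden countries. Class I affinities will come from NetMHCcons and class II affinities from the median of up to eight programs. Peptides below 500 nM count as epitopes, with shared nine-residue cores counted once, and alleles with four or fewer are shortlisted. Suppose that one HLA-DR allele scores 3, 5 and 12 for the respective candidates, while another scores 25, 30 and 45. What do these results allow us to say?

I first want to know whether these predictors suit this material. They were trained mainly on measured binding of ordinary peptides to HLA molecules, so they rely on standard amino acids and on reasonable data for the allele or its relatives. These vaccine sequences are ordinary polypeptides, and their mycobacterial origin does not change how they fit a binding groove. HLA-DR is also the best characterised class II locus.

My main doubt is that a single 500 nM cutoff treats alleles unevenly, particularly those common in high-burden countries but sparsely represented in training data. A shifted affinity scale could easily move a count of 3 to 5, or the reverse. It would take a much larger error to erase the roughly fourfold to eightfold gaps between these alleles. Even that would amount to a false lead, which the planned binding assays are there to detect.

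I also wonder whether the counts reflect how much sequence was examined. Mtb72f is roughly twice the length of the other fusions, although restricting the search to conserved regions may narrow that difference. This limits any ranking of the vaccines, but both alleles face the same sequences within each candidate, so it cannot explain their contrast. Counting shared cores once already prevents overlapping peptides from inflating the totals.

I would therefore shortlist the first allele for Ag85B-ESAT-6, where its score of 3 meets the rule. It narrowly misses for Ag85B-TB10.4, at 5, and clearly misses for Mtb72f, at 12. The second allele is not shortlisted for any candidate and would make a useful positive comparator. I can say that the first allele is predicted to bind fewer conserved peptides from all three candidates and deserves laboratory testing. I cannot say that its carriers would be poorly protected, since even one well-presented epitope can support a response and carriers have other HLA molecules.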